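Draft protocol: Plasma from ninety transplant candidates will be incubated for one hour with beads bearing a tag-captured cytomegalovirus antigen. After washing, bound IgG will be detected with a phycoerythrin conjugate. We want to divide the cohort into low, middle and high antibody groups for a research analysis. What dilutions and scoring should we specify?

Comments: Grouping needs a score that is comparable between people. A score anchored to each person's own maximum hides any differences in that maximum. In this assay, plateaus can be orders of magnitude apart, for undetermined reasons, so individual EC50s could promote weak plasmas into your high group.

Near-plateau signal can still measure antibody level, and the score should preserve it. Published experience is limited, so build in a check.

1. Titrate weak to strong plasmas through eight fourfold dilutions from 1/25, including antigen-free beads throughout.
2. Overlay the unscaled curves and see whether their heights differ.
3. Calculate background-subtracted area over one log-dilution range, and log(antigen-bead signal / empty-bead signal) at 1/100.
4. Compare both with an independent quantitative assay by Spearman correlation.
5. If both agree well with it, group the cohort by the 1/100 score. If only area does, titrate everyone.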